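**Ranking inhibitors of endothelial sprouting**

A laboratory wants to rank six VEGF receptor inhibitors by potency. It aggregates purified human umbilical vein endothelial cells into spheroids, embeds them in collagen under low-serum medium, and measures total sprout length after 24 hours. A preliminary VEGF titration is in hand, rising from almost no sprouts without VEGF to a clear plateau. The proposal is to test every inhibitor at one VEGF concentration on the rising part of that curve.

A hasty ranking from raw sprout lengths would confuse differences between cell batches with differences between drugs, so each plate needs its own controls. The single VEGF concentration, however, is sound.

One medium becomes misleading when pluripotent stem cell spheroids produce endothelial and mural cells together in a gel. Those cultures build networks unaided, probably using their own growth factors. Added VEGF and FGF2 mainly change how their vessels form, and a compound may abolish vessels in only one condition. They must therefore be screened both with and without the factors.

These spheroids contain only mature endothelial cells and barely sprout without VEGF. An unsupplemented drug series would have almost nothing to inhibit.

Proceed as proposed. Choose a submaximal VEGF concentration that separates clearly from background, and run a dilution series of each inhibitor with matched vehicle. Calculate percent inhibition as 100 × (VEGF control − treated)/(VEGF control − unstimulated control). Fit concentration-response curves, check viability, and rank the IC50 values across independent experiments.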